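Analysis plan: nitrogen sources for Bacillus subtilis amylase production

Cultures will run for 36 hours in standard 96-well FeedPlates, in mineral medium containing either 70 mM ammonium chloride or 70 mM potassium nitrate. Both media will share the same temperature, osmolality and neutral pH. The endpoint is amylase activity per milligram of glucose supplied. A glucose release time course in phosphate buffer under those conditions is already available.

Only one arm contains ammonium, so the arms will receive different measurable feeds. Ammonium approximately halves delivery from standard silicone, plateauing beyond about 20 mM, whereas potassium nitrate causes no reduction. A glucose–ammonia reaction is suspected but unproven. The buffer curve would overstate the ammonium arm's supply about twofold.

We will therefore calibrate each medium cell-free, with triplicate wells per time point and evaporation corrected by weighing. Each arm's denominator will come from its own fit of mass = rate × time + burst, excluding saturation. To equalise feeds, we will consider the largely insensitive high-release formulation, calibrated separately.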